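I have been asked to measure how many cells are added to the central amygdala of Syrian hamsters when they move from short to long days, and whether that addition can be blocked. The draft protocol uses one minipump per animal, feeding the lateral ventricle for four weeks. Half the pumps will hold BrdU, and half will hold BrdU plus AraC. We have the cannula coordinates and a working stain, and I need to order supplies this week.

First I need to know where these cells divide. I don't, and the nucleus lies well out to the side, so I should assume the pump misses them. In rats, ventricular BrdU and AraC seem to act mainly near the ventricles, even over four weeks, probably because they are cleared before spreading far. I could end up with blank sections in both groups. That evidence is only qualitative, so hamsters need their own check.

I will take BrdU out of the pumps and inject both groups intraperitoneally once daily. The usual rat range of 50–200 mg/kg is my starting point for finding the lowest dose that labels reliably without impairing growth. Counts will be relative.

Injections do nothing for AraC's reach, though. I will first compare AraC with vehicle, counting the central amygdala and a periventricular nucleus, and calculate 1 − (mean AraC count ÷ mean vehicle count) for each. If both fall, we proceed. If neither falls, I check delivery and dose. If only the periventricular count falls, we need a separately validated local infusion or another target.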